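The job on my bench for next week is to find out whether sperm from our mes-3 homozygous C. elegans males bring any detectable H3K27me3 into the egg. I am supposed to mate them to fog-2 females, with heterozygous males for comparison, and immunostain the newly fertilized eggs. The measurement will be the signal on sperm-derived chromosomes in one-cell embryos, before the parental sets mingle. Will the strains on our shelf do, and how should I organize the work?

The choice of mother would worry me if I were scoring adult fertility. Fathers without MES-3 produce mostly sterile hermaphrodite offspring with mes-3/+; fem-2(ts) mothers, and the mother is said to need both mutations. For that question I would want the fem-2 cross as a positive control before reading anything into fertile broods.

My measurement, though, ends at the one-cell stage. Whether sperm chromosomes arrive marked is settled in the father before mating. The mother only has to provide eggs and make no sperm of her own, and fog-2 females do both. I can follow the ordinary procedure.

1. I will pick fog-2 females as L4 larvae and hold them away from males, so that every embryo has a father I chose.
2. I will collect first-generation mes-3 homozygous males and their heterozygous brothers from the balanced stock, grown under the same conditions.
3. I will set up separate overnight matings for the two kinds of male.
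4. I will dissect the mated females on coated slides, freeze-crack the embryos, and fix them in cold methanol followed by acetone.
5. I will stain both groups together with a validated H3K27me3 antibody, a fluorescent secondary antibody and DAPI.
6. I will image one-cell embryos whose parental chromosomes are still separate, using identical settings and identifying the maternal set by its position near the polar bodies before migration.
7. With the slides coded, I will measure background-corrected signal on each parental set. The oocyte chromosomes provide an internal staining control, and embryos from heterozygous fathers show what marked sperm chromosomes look like.

If the paternal set is dark beside a bright maternal set only when the father is homozygous, I can conclude that those sperm deliver no detectable mark. That answers the question I was given, so I will use the fog-2 females and pick L4s on Monday.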